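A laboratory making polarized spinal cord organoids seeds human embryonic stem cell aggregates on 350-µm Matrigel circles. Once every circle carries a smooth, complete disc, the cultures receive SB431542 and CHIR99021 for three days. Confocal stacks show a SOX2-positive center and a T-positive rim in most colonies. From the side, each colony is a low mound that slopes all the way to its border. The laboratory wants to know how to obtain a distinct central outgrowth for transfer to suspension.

Such mounds, called domes, typically arise when islands are already full at induction. Confinement usually separates SOX2 and T even in crowded colonies, so correct staining cannot show that the density was right. Protrusion appears also to need suitable forces, with edge cells moving outward while tension builds centrally. Crowding may upset this balance, although that explanation is unproven.

The decisive change is to induce before the discs close.

1. Seed aggregates on 350-µm islands. Single-cell seeding needs separate calibration.
2. Feed the next morning and inspect that afternoon. Induce when most islands are at least about half covered and still show bare matrix. If they are full, reseed with fewer cells.
3. Apply 10 µM SB431542 and 3 µM CHIR99021 for three days, changing the medium daily. Expect center and edge to segregate on day two and upward growth during day three.
4. Score shape in confocal side views, independently of markers. Count a localized bell or ring above a flat base as a protrusion, and a rise spanning the colony as a dome.
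5. Gently detach protruding colonies without enzymes. Culture them individually in low-attachment wells with 20 ng/mL bFGF for six days.

With suitable timing, nearly all colonies can protrude, whereas full islands rarely do. Below confluence, more cells tend to give longer protrusions.

The density effect rests largely on qualitative observations in one line, and the best coverage is unsettled. Calculate coverage as cell-covered area divided by island area, and compare roughly 50%, 70% and 90% with a confluent control. Choose by protrusion frequency and height on day three.

If wide doughnuts appear, check the island diameter. Central protrusions form at 200–350 µm and doughnuts at 500–700 µm. Doughnuts still yield polarized organoids, with a larger ventral share, and domes have not been shown to be incapable of forming organoids.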